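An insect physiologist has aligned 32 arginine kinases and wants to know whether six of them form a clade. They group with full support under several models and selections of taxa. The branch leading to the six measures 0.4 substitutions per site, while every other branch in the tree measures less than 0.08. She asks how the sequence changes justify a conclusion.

Along a branch of length t, a site escapes substitution with probability about exp(−t). Slow lineages therefore share ancestral residues, while fast ones acquire chance matches. When a stem contributes few changes, those effects can outweigh it and group the slowest sequences, which calls for ranking divergence independently of the tree.

Here the stem changes roughly 1 − exp(−0.4), or a third, of sites, assuming equal site rates. Parallel changes on two other branches affect under 0.08², below 1%. Shared new residues dominate, so she can accept the clade as usual.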